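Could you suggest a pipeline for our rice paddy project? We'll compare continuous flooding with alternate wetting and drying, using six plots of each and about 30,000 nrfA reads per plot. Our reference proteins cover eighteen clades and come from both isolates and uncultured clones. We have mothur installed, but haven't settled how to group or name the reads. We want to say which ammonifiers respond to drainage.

Start from the fact that your marker's branches don't line up with the names of the organisms carrying it. A classifier measures confidence by how often resampled pieces of a sequence point to the same label. If the nearest references are labelled inconsistently, confidence probably drains away even for a familiar sequence.

In your paddies, a drainage-sensitive OTU might belong to an nrfA clade found in three phyla. Trained on ordinary lineages, the classifier could stop at Bacteria, and you would have a responder with nothing to call it.

For nrfA, make the clade part of the name at every rank. Place each reference copy on a protein tree with known clade members, and mark ambiguous ones as unassigned. Retain the clones that fall within clades, filling their missing ranks with placeholders. Each lineage should begin `CladeX_Bacteria;CladeX_Phylum;` and keep the prefix through genus.

Group the reads with OptiClust at 97%. With so diverse a gene, greedy clustering can give coarser names and hide treatment effects. Test the whole table over about ten rarefactions, then run classify.seqs on the representatives, beginning at a cutoff of 50. More names needn't mean more correct names, so settle the cutoff with held-out references and confirm the main responders on the tree. Report each by clade and deepest supported taxon.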